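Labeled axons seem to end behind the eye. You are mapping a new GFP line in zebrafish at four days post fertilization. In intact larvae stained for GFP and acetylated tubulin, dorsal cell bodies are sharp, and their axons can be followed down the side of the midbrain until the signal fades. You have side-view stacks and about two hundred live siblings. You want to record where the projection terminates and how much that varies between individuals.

Recording the fading point as the terminal would risk mapping the edge of your view. Eyes, jaw and gills cover the sides and floor of the brain at this stage, and the axons may continue behind them. Manual dissection would expose them, but two hundred brains represent about two working days.

**Remedy.** Start from the live siblings, since success depends on the fixative. Trichloroacetic acid (TCA) fixes by precipitation, and the absence of cross-links is probably why collagenase can then take the body apart. Stored paraformaldehyde samples may not respond.

Make PBST by adding 1% Triton X-100 to PBS. Leave anesthetized larvae in 2% TCA in PBST for several hours at room temperature or overnight at 4°C, then rinse repeatedly in PBST. Rock them in PBS containing 1 mg/mL collagenase for 10–20 minutes under close observation. Once they begin to crumble, and no later than 20 minutes, change into fresh PBST several times. Tip them into a Petri dish of PBST, swirl lightly, and pick the brains out from the loose eyes and debris. A trailing spinal cord is normal.

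Skip methanol and proteinase K. Block for an hour with 5% normal goat serum and 2% bovine serum albumin in PBST. Stain overnight at 4°C with antibodies to GFP and acetylated tubulin, trying 1:1,000 first. Wash, and give secondaries at 1:500 another night at 4°C. Mount in PBS within stacked electrical tape, and slide the coverslip until the brain lies on its side.

**Checks.** Yields and optimal digestion conditions are unknown. Before committing the clutch, compare intact brains per larva after 10, 15 and 20 minutes at room temperature, shortening the digestion if brains break. Confirm unbroken tubulin tracts and an attached target region by fluorescence, as TCA leaves little bright-field detail. For native GFP or TCA-sensitive antigens, return to paraformaldehyde and forceps.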